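What does an unlabelled cell really tell you? Early after a mouse heart attack, a reporter of fibroblast activation stays dark in most activated cells, probably because it lags behind the protein it represents. Those cells contaminate the negative group, though the reporter performs well later.

In developing mouse cortex, small tracer injections miss the earliest-born neurons. Put every untraced cell into the alternative projection class, and you can get the birth order backwards. Both mistakes assume that a method has reached all its targets. With that in mind, I turn to your plan.

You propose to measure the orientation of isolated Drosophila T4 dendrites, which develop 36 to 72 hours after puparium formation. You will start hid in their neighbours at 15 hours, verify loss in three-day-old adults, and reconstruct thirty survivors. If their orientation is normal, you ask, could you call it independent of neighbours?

You would be inferring earlier completeness from later success, and targets that escape for a while can conceal their contribution. Your adult check corresponds to the heart reporter's good later performance, and lingering neighbours to the untraced neurons. They probably still offer contact cues, so you could wrongly declare them irrelevant. Since yours may remain active, identifying them is only the first step.

Hid can leave about half the membrane signal over 50 hours after onset, even with 95% adult loss. Please add a driver starting near 0 hours. Measure coexpressed membrane GFP relative to neuropil stain at 36, 54 and 72 hours, against stage-matched controls, and choose the greatest loss compatible with intact layers. Then claim independence only for the hours when the neighbours were largely gone.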